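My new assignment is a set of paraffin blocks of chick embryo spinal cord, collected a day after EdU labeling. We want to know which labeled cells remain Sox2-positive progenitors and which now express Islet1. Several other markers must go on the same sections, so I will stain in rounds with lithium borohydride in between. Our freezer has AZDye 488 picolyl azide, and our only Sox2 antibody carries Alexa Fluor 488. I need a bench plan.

The decision that matters most is to put Sox2 before the click. The antibody's dye should bleach, but clicked AZDye 488 can stay strong through repeated borohydride treatments. If I clicked first, labeled neurons would still glow in the Sox2 image and I would mistake them for progenitors.

1. After dewaxing and antigen retrieval, I will stain and image Sox2, with Vybrant DyeCycle Violet for DNA.
2. I will bleach in 1 mg/mL lithium borohydride for 15 minutes. This should not noticeably affect the later click.
3. I will confirm that Sox2 has vanished before continuing, since any remainder could be read as EdU.
4. I will click for 30 minutes in PBS containing 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid, then wash and image. Going up to 2–10 µM azide would raise the background.
5. From then on, green belongs to EdU. Islet1 and everything else will go in well-separated channels.
6. After each bleach, I will image at the next round's settings before adding antibodies. Using matched settings, I will calculate the residual fraction as (post-bleach intensity − background) / (pre-bleach intensity − background).
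7. I will register the rounds on the DNA stain, which also persists. Neither it nor EdU needs reapplying.
8. I will carry adjacent sections through with each later antibody omitted. The percentage of EdU-positive nuclei above that marker's threshold will estimate its false-positive rate.

What is known about this persistence is qualitative and comes from mouse paraffin sections, and the mechanism is unsettled. Step 6 will tell me how chick tissue behaves. If we change the azide dye or the bleaching chemistry, I will test again, because antibody conjugates are no guide. Should a slide accidentally get Sox2 after the click, I will withhold its double-positive count and redo the stain on a neighboring section.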